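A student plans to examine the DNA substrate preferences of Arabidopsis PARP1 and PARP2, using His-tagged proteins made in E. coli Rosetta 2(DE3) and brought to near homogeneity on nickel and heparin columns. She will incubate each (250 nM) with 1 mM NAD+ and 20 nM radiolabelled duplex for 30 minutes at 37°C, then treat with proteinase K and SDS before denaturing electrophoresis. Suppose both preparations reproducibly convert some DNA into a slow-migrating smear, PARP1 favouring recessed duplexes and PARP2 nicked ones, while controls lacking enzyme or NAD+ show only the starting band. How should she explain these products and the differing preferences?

Let's start with what the smear has survived. It needs enzyme and NAD+, and it persists through protease, SDS and a denaturing gel. We are therefore probably looking at covalent additions of varying length to the DNA, as expected for poly(ADP-ribose).

Now suppose we credited this to the plant proteins and were wrong. Where could the controls have missed it? Omitting enzyme also omits everything that purified with it, so an NAD+-dependent E. coli enzyme would pass both. But what would that contaminant have to do? It would need to survive two columns, build long chains on DNA, and change its substrate preference according to which PARP it accompanied. Laboratory E. coli has no known poly(ADP-ribose) polymerase, and a KptA-type transferase would add a single unit, giving a discrete shift. We could imagine it priming chains for the PARPs to extend, but that adds an unnecessary step when we already have polymerases that bind DNA breaks, in roughly twelvefold excess over the duplex. Contamination is very unlikely to explain this.

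Could the DNA instead be attached to automodified PARP? Denaturation disrupts noncovalent complexes, and proteinase K would reduce a crosslinked protein to a short peptide. To give us a smear, that remnant would need to carry both DNA and polymer, which is a stretch for duplexes without reactive abasic sites.

So she should conclude that both plant enzymes poly(ADP-ribosyl)ate the DNA itself, most likely at strand-break termini, with variable chain length producing the smear. The preferences probably reflect how their different DNA-binding regions recognise a break and present an end to the catalytic site: PARP1 uses zinc fingers, whereas PARP2 lacks them and relies heavily on its WGR domain. Collapse of the smear with PARG would confirm the polymer's identity.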